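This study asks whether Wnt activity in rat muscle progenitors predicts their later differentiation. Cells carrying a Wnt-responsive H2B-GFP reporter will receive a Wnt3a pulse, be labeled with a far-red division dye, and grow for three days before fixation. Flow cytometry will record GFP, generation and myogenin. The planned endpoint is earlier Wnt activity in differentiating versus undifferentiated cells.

Division-corrected GFP will require validation first. In mouse B cells, correlative evidence shows that differentiation accompanies low Notch H2B-Venus at equal division number. About half of marginal zone cells also start dim despite high Hes1, and seem more primed to differentiate. Whether muscle behaves similarly needs testing. We will compare GFP-low fractions across myogenin bins within each generation, assay Axin2 in sorted bright and dim founders, and culture them separately. Background-subtracted GFP below its starting value divided by 2^n after n divisions will suggest extra loss, provided that prediction exceeds background.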